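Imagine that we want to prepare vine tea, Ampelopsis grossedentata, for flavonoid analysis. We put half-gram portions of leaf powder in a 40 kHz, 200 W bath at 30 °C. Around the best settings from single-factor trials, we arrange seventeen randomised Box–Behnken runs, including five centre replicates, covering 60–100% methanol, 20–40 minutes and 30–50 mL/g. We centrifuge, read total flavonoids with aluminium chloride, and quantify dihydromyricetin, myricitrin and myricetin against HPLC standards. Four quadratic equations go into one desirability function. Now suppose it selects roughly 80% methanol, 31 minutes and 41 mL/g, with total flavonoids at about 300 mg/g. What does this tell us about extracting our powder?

Ultrasound helps solvent penetrate the powder, while a little water swells the tissue and methanol dissolves its flavonoids. We therefore expect yield to rise and then flatten with time and solvent volume, with a broad maximum in methanol content.

Could the quadratic equations have put the optimum somewhere that performs much worse than predicted? That would be a risk far from our measurements, but the selected settings are almost exactly the design centre of 80% methanol, 30 minutes and 40 mL/g, which we have extracted five times. One more minute and one more millilitre per gram leave very little room for model error.

We can therefore extract each half gram with about 20.5 mL of 80% methanol for 31 minutes at 30 °C, as the best compromise among our four responses within these ranges. We should obtain about 150 mg of flavonoids per portion, expressed as equivalents of the colorimetric standard. That is 30% of the powder's mass, a reasonable figure for a leaf so rich in dihydromyricetin.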